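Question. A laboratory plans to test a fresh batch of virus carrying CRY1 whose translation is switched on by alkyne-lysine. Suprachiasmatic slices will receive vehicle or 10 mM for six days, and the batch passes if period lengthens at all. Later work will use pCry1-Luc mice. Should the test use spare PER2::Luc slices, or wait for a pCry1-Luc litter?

Model answer. With the spare slices, a tagged protein would stand in for a native one. An attachment can change a protein's contacts, and therefore its response to a partner, while everything looks normal at rest. PER2::Luc puts luciferase on a partner of CRY1, and, possibly for that reason, this line lengthens less than pCry1-Luc. It would understate the later effect, and could make a useful low dose look inactive.

Here, however, only a yes or no is wanted, at 10 mM. Working virus lengthens period in both lines at that dose, by roughly one hour in the fusion line and up to about two in the other. Either response earns a pass, and a dead batch gives neither. The laboratory should use the spare PER2::Luc slices and compare them with vehicle as planned.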